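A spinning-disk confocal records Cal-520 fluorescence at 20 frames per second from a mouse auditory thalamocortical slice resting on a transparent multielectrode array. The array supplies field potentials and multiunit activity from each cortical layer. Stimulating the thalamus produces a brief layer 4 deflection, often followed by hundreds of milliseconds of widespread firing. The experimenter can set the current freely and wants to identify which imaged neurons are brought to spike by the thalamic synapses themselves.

As a simple model, a neuron fires when T(I) + R exceeds θ, where T is thalamic drive at current I, R is recurrent drive and θ is spike threshold. We want the cells for which T alone suffices. A 50 ms frame cannot show which term caused a spike, so R must be made small experimentally.

R becomes large once I passes the threshold for an UP state, the widespread firing seen here. Ignition may require only a few excitable cells, whereas a typical target needs substantial T to fire. The UP-state threshold can therefore lie below the current needed for most direct spikes. Lowering I then removes R only by making T inadequate. This seems common in auditory slices, but evidence is sparse, so compare both thresholds in an intensity series.

It follows that we should hold I high and make ignition harder, which leads to these steps.

1. To sample where T is greatest, image over the largest early layer 4 deflection. Track R as sustained 0.5–3 kHz activity on a layer 5 contact.
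2. To secure strong input, raise I until four pulses at 40 Hz evoke UP states on successive trials in normal ACSF. Image that response.
3. To reduce R, perfuse phosphate-free, sulfate-free ACSF containing about 4 mM CaCl₂ and 4.2 mM MgCl₂.
4. To show that T survives, require an unchanged early field potential with no UP states at the same I. If UP states remain, lower I and repeat in both solutions.
5. In this solution, average nine or more trials lacking UP states. Select cells with ΔF/F over three baseline standard deviations across roughly 130 ms.
6. To exclude rundown, wash out and recover the original response.

R need not be zero, so patch some cells for latencies below 10 ms and jitter below 1 ms. Divalents also raise θ, hiding marginal targets, and imaging misses some spikes, which cell-attached calibration quantifies. Lastly, discard cells that still respond in CNQX plus APV, since antidromic spikes need neither term.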